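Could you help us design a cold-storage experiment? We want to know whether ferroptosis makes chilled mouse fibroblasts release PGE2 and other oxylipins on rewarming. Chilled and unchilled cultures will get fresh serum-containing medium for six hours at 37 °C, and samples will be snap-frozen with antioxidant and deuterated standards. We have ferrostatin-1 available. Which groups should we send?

Most people would worry about oxidation after sampling, but your antioxidant and freezing address that. I'd think harder about using a blocker to name the cause, because whatever else it disables gets blamed on its intended target. Immunologists face this when liposomes meant to kill abdominal macrophages also destroy those in the liver, so that two losses are read as one.

Ferrostatin-1's extra reach is within the same cells. It can cut normal prostaglandin output, possibly because that needs lipid peroxides. A rise caused by cold stress alone could then be pulled down to the unchilled level and mislabelled ferroptotic.

Send chilled and unchilled cultures, each with and without ferrostatin-1, along with cell counts and death measurements. We'll judge rescue against the unchilled cells given inhibitor. Chilling should produce almost no increase over those, and clearly less fold increase than without drug, before you invoke ferroptosis. Also send medium incubated for six hours without cells. Dying cells stop removing the medium's own oxylipins, so only values above both this blank and untreated cultures count as release.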